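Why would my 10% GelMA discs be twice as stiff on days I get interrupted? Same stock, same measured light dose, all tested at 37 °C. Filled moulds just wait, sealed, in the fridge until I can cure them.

The fridge is almost certainly doing it. Cold GelMA forms triple helices, and curing in that state gives more effective crosslinking and locks in some of the structure. The extra stiffness therefore survives at 37 °C, and a twofold difference is quite plausible.

To confirm it, fill three sets of moulds from one aliquot:

1. Cure the first immediately at 37 °C.
2. Refrigerate the second for an hour and cure it cold.
3. Refrigerate the third for an hour, rewarm it sealed at 37 °C for 20 to 30 minutes, and cure it warm.

Test them all after a night in PBS at 37 °C. The second set should be stiffer, with the third close to the first. If the third stays stiff, rewarm for longer at 40 °C and weigh the moulds before and after waiting to check the seals.

For routine work, give every batch the same rewarming step in the dark, interrupted or not, and cure within a minute or so of removing it. Leaving moulds on the bench won't solve it, because 10% GelMA also sets at room temperature. If you prefer the stiffer discs, chill every batch for a fixed time, since helices keep developing for hours.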